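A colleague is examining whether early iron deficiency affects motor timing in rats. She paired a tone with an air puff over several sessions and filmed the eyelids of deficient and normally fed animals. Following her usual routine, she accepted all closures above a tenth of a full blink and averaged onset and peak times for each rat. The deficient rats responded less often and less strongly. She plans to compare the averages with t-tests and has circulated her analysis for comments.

These tests cannot separate mistimed learning from weak learning. Rats make slight eyelid movements at random moments, and some exceed her criterion. Where learned blinks are scarce, such movements contribute more of the average and usually pull it toward the center of the scoring window. The deficient rats could thus appear abnormal in onset, peak and consistency even if their learned blinks were perfectly timed.

The essential revision is to return to individual trials and make the primary comparison at equal amplitude:

`latency ~ diet + amplitude + factor(session) + (1|rat) + (1|rat:session)`

To prepare, she should take onset, peak time and amplitude from tone-alone trials that meet her criterion and have quiet baselines. The window should extend beyond the usual puff time, though lengthening it collects more stray movements.

Next she should draw amplitude against latency for each diet, watching for a low, diffuse band beneath the large, well-timed blinks. Day one shows how largely untrained movements look, and scoring periods without stimuli will estimate the false detection rate. The size of the bias in these rats is unknown until she checks.

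She can then fit the model once for onset and once for peak, with a spline for any bend. The diets must overlap in amplitude. Centering amplitude within rat or diet would defeat the correction.

Two further fits should follow. One omits amplitude, because deficiency might truly change size and timing together. The other uses a threshold above the diffuse band, set blind to diet. An effect that fades under adjustment or stricter scoring may be due to weak learning, whereas one remaining among large, size-matched blinks argues for impaired timing.

Finally, she should compare per-rat coefficients of variation (standard deviation over mean) under both thresholds, as the model does not remove added spread. Her report should give frequency, amplitude, and adjusted and unadjusted timing separately, each with confidence intervals.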